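A fly geneticist would naturally assume that, if males carrying a foreign chromosome segment still shun the donor species' females, the segment leaves preference alone. Yet I read that a real shift can appear when milder, hybrid females are offered. Total rejection probably has several independent supports. An outcome secured with that much margin can survive substantial change.

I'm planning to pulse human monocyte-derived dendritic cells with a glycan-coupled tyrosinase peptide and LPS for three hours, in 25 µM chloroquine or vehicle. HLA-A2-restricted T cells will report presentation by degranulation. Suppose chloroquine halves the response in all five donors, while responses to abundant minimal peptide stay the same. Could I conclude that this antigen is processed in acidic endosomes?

The inference hangs on seeing no change under a very strong stimulus, which is exactly where partial defects are least visible. My steady peptide response is the flies' steady refusal, in logic if not in mechanism. Abundant peptide probably triggers T cells fully through fewer MHC-I molecules, while scarce processed peptide would feel the shortage. I might credit acidification with an effect that belongs to display.

The evidence is modest, but chloroquine at this dose and time can reduce surface HLA-A2 without moving that control. So I could claim only drug sensitivity in LPS-stimulated cells. To go further, I'll stain HLA-A2 under identical conditions, and compare drug with vehicle at a peptide dose matching the antigen response. If both are preserved, this confound is unlikely. I'll assign the route using 5 µM cathepsin S inhibitor, 0.25 µM epoxomicin and 10 µM MG132, testing each with and without simultaneous LPS, since presentation of one antigen can become proteasome-dependent when TLR4 is engaged.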